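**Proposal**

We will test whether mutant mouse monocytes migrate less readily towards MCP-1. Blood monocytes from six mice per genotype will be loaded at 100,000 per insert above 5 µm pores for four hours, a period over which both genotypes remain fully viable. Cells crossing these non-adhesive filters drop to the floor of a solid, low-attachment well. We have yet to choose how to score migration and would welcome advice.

**Review**

Different blood monocyte numbers might seem a concern, but equal loading takes care of that.

Scoring cells at their destination does recall the late thioglycollate count. There, normal numbers can disguise defective migration, plausibly because reduced entry is offset by reduced exit, and a short LPS challenge and a transwell are needed before calling migration normal. Such offsetting requires some way for arrivals to disappear.

Your wells offer none. Fallen cells cannot climb back to the filter, drain away or die in appreciable numbers, so the final contents are the sum of all arrivals. A single endpoint count is therefore appropriate. Collect each lower well at four hours, count by flow cytometry with beads, and include the usual wells without MCP-1. Compare genotypes for basal and stimulated migration, treating each mouse as one replicate.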